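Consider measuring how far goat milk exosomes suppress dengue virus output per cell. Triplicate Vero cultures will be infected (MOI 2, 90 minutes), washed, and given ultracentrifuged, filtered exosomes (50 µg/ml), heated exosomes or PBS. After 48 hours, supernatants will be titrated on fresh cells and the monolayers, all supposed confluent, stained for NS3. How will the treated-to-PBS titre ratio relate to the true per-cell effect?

My first question is whether the treated wells might simply contain fewer cells, since toxicity from the exosomes, alone or combined with infection, would lower the titre without lowering output per cell. Faking even a twofold drop would require losing about half the producers, and a tenfold drop about ninety percent. Vero cells can spread to cover modest losses, but confluent monolayers in every arm at 48 hours make losses on that scale implausible.

I also wonder about exosomes carried into the titration. Counting foci or plaques typically takes dilutions of roughly a hundredfold or more, leaving at most about 0.5 µg/ml, so continued inhibition on the fresh cells should be small. Inactivation of virions before harvest would survive dilution, but nothing here points to it, and it would count as reduced infectious yield. The NS3 staining will help show whether replication itself fell.

At MOI 2, roughly 86% of cells should be infected before treatment starts, so the arms begin alike and secondary spread has little room to exaggerate the difference. I therefore expect the treated-to-PBS ratio to approximate the true effect on infectious yield per cell. A ratio of 0.1 would mean about 90% suppression.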